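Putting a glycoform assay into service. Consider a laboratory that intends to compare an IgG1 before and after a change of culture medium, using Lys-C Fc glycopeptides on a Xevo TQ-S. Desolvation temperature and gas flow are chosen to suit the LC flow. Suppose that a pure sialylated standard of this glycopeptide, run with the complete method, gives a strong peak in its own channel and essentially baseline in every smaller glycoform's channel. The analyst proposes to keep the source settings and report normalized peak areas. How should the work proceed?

Keep the source settings, as the analyst proposes. A pure sialylated standard that yields no appreciable smaller glycoforms is direct evidence that the glycopeptide passes through the source intact.

Trouble arises in this assay when sugars are lost in the source, so that large glycoforms are undercounted and small ones overcounted. For this glycopeptide on the TQ-S, the loss decreases with lower desolvation temperature, gas flow and, more weakly, capillary voltage, but changes little during cone and offset tuning. An analyst with only a flat cone-voltage ramp would therefore have more checking to do. Here the would-be fragments have themselves been monitored, and they are absent. Reducing heat and gas has nothing to correct.

The assay goes ahead in the ordinary way.

1. File the standard's chromatograms with the method. Record F = D/(D + P), where P is the standard's area and D is the area of the form lacking one sialic acid at the same retention time. With D at baseline, F is essentially zero, and the other empty channels cover the other losses.
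2. Save the source settings, mobile phases, flow and gradient used for that injection, so that the samples are measured under the same conditions.
3. Digest replicate portions of antibody from both media side by side, with the same protocol.
4. Inject the digests in mixed order, including blanks to reveal carryover and a repeated reference digest to reveal drift.
5. Integrate each glycoform at its own retention time, applying the same integration rules throughout.
6. Divide each area by the sum of all the glycoform areas in that injection, and multiply by 100.
7. Compare the two media, judging any difference against the scatter among replicates.

Report these relative abundances, and put the method into service with its present source settings.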